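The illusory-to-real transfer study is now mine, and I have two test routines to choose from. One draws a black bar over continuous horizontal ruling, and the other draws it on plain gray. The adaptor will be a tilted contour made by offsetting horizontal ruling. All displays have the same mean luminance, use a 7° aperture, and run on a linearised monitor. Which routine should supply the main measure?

A jump in light adaptation would be the obvious worry, but equal mean luminance removes it.

Gray looks cleaner, yet it means changing the material around the target as well as the target. Aftereffects partly depend on that material staying similar, perhaps because the visual system adapts to features together with their setting.

In this study the setting is the ruling. If it vanishes at test, I'll underestimate transfer, and might write up two independent contour systems merely because I emptied the screen.

I'll use the ruled routine, because the bar needs to appear among lines resembling the inducers. I must confirm that width, spacing and luminance match the adaptor, that no offsets remain, and that the test lines fall halfway between the adapting ones. The ruling could bias apparent tilt by itself, so each background gets its own unadapted baseline, which cancels any additive bias. Gray becomes a comparison, alongside short vertical lines of equal mean luminance. I'll counterbalance the blocks and compare matched with mismatched shifts within each observer.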